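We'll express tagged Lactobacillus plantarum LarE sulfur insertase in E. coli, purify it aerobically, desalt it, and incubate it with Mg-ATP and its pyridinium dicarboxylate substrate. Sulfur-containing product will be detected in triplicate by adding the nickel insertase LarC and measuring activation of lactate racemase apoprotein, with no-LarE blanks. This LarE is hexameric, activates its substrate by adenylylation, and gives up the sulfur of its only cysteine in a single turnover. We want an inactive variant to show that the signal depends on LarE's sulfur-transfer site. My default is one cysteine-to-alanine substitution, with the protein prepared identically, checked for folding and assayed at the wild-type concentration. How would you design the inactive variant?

If the signal depends on LarE's sulfur-transfer site, removing the donor sulfur should reduce racemase activation to the no-LarE level. The same loss could mislead if the signal really came from something else that the variant preparation happened to lack.

Misfolding or a lower protein input would be the simplest causes, and the folding check and matched concentration address both. Matching matters because a single-turnover enzyme is a reactant, so its amount limits the yield. A contaminating E. coli sulfur donor is another candidate, but desalting removes free small molecules, and identical preparation should carry host proteins into both samples. Activity independent of the site would then appear in the variant too.

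The substitution might also affect adenylylation. That would matter for a claim that every earlier step remains normal, but the claim here is only that the signal requires the site, whose cysteine is already known to supply the sulfur.

The opposite risk is that the variant stays active. Alanine has no sulfur to donate, and there is no second cysteine to substitute or to carry a persulfide. Neighbouring subunits cannot rescue it, because every subunit in the separately expressed hexamer bears the same change. The variant may still adenylylate its substrate, but the desalted reaction has no added sulfide to attack that intermediate. Nor should the adenylylated substrate register in the assay, since forming the active nickel cofactor requires the inserted sulfur.

Serine would offer no advantage, as it places a potentially reactive hydroxyl beside the activated substrate. Changing the ATP-binding site would test a different step, and further substitutions would only increase the chance of structural damage.

The single cysteine-to-alanine variant is therefore the right design. Prepare it identically, check its folding and assay it at the wild-type concentration as planned, expecting a signal at the level of the no-LarE blank.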